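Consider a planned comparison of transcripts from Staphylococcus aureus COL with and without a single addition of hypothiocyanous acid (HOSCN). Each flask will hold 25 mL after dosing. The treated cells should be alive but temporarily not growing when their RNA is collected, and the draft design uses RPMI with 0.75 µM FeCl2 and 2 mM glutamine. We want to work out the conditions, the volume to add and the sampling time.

Use LB, add 176 µM HOSCN at an OD540 of 0.5, and harvest at 30 minutes. These choices follow from what the sample must contain.

1. RNA reflects the state of the cells at harvest, so a profile of stalled cells requires a stall. In the proposed RPMI, even 250 µM produces no notable delay, although transcription may still respond. In LB, the same dose stops growth temporarily. The cause of the difference is unknown, and choosing LB does not depend on it.

2. In LB, the delay is about one hour at 135 µM and two hours at 250 µM. Assuming that it rises steadily between those doses, 176 µM gives somewhat more than an hour. A 30-minute harvest falls well inside that interval, which makes the pairing workable without showing it to be optimal.

3. The dose requires a known stock. Generate HOSCN freshly with lactoperoxidase, filter out the enzyme, and measure bleaching of 2-nitro-5-thiobenzoate. Each HOSCN consumes two molecules of this reagent, whose absorption coefficient is 14,150 per molar per centimetre. With a 1 cm path, stock molarity is therefore ΔA412 × dilution factor / (2 × 14,150).

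4. Dilution fixes the addition. The stock volume in millilitres is 25 × 176 divided by the stock concentration in µM. Split three independent cultures, and give the controls that same volume of buffer.

5. A flat curve followed by growth can come from either a pause or partial killing. Follow density for about four hours, and also confirm that viable counts at harvest are no lower than before treatment.

6. Responding cells induce the HOSCN reductase gene, merA. In LB, expect roughly 30-fold induction by Northern blot and, later, around 100-fold by RNA-seq.

Change the design to LB, and send the RNA for sequencing once the counts and the blot pass.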